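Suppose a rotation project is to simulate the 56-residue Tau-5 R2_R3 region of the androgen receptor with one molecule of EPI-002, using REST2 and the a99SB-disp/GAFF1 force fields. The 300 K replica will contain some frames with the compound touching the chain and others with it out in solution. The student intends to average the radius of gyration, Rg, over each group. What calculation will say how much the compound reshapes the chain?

Start with how the groups arise. A frame is bound when any protein and ligand heavy atoms are within 6.0 Å, and unbound otherwise. Call their mean Rg values B and U, and let A be the mean for the protein simulated alone, or apo. The effect of binding is B − A, but the student would measure

B − U = (B − A) − (U − A).

At equilibrium, a chain that is not interacting with ligand should have the apo distribution, making the last term zero. In simulations of this fragment, however, U exceeds A by about 1 Å, enough to account for all the apparent compaction. One possible reason is that ligands prefer compact chains and binding timescales leave extended ones in the unbound group. Another is that slow sampling offsets the runs, which would make a single apo run unreliable too.

It follows that A must be measured. Run apo and ligand systems alike, for example with 16 replicas spanning solute temperatures of 300–500 K, 4.0–5.0 μs per replica, a 7.5 nm box and 20 mM NaCl. Calculate B, U and A at 300 K. Obtain errors by averaging over consecutive blocks, lengthening them until the standard error levels off. If U and A differ beyond error, report both and try longer runs or independent repeats before claiming a size change.

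Next, write the mean as Σpᵢrᵢ, where state i has population pᵢ and size rᵢ. Moving population from compact coils to equally compact helices leaves this sum unchanged, so a second coordinate is needed. For each six-residue window, let x be the Cα RMSD from an ideal helix divided by 1.0 Å, and sum over windows:

Sα = Σ(1 − x⁸)/(1 − x¹²).

Histogram the frames and plot F = −kT ln P(Rg, Sα). Count the fraction with Sα > 6.0 and Rg < 1.3 nm, adjusting these limits to the apo surface and varying the Sα cutoff. The gain depends on the ligand: expect it to be within error for EPI-002, although it is clear for EPI-7170.

The student should queue the apo run now and report B − A alongside the bound-minus-apo compact helical population.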